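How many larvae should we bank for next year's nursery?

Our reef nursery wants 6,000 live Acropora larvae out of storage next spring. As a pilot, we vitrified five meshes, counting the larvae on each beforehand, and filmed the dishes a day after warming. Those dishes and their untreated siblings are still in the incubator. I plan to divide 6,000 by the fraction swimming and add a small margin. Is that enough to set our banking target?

Best answer: Measure the swimmers first, or you could bank two to three times too few. Vitrified larvae can apparently crack into pieces that look and swim like small, normal larvae, so one animal may enter your count several times.

From the videos, count S, the normally shaped bodies swimming forward. Leave out spinners, motionless bodies and ragged pieces. Today, photograph about 100 randomly chosen swimmers and 100 untreated siblings with a stage micrometer. Calculate each volume as V = (4/3)πb²c, where b and c are half the long and short axes, and compare histograms and medians.

If the sizes match, divide 6,000 by S/N, where N is the number loaded. If the swimmers are much smaller, S/N is only an upper bound on whole-larva survival, and your calculation gives a bare minimum. For a more cautious target, first multiply S/N by mean swimmer volume over mean control volume.

That adjustment is unvalidated, and the evidence for splitting is limited. Small swimmers may still serve the nursery, so test their settlement before promising numbers.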